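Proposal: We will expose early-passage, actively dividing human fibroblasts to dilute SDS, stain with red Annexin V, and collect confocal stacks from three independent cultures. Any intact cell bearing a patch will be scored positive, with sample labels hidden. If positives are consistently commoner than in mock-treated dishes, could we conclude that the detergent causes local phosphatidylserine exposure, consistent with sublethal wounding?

Review: One stain defines the count here, and such counts run high whenever a normal structure shares the stain's target. Budding yeast are a case in point. Their old division sites expose phosphatidylserine without treatment, so one must add Calcofluor white, rejecting patches on chitin rings while keeping those on chitin spots, which mark wounds.

That error requires bud scars, however, and fibroblasts have neither buds nor walls. Senescent fibroblasts can show spots of their own, but your cultures are young and proliferating. The proposed conclusion would therefore be reasonable. Count the patches as planned and compare with the mock dishes, without a scar correction.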